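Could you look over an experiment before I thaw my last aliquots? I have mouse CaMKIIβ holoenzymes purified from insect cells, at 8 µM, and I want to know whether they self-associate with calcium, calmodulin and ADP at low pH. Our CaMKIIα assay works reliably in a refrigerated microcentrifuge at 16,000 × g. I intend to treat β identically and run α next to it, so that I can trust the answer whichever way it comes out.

What catches my eye is that you are relying on α to validate a negative for β. An α pellet shows that your reagents work and that α clusters sediment. Most β clusters escape that same spin, perhaps because the longer β linkers give smaller or looser assemblies. You could have a perfect positive control beside a false negative, so move the main measurement to 100,000 × g.

1. After thawing, centrifuge both stocks for 45 min at 100,000 × g and 4 °C. Keep the supernatants and remeasure their concentrations. A microcentrifuge could leave aggregates that would contaminate your assay pellets.
2. Dilute each isoform separately to 0.5 µM in low-salt buffer, pH 6.4, with final concentrations of 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Allow 5 min at room temperature.
3. Set up uninduced partners at pH 7.4 with EGTA, leaving out the calcium, calmodulin and ADP.
4. Give equal volumes of each 30 min at 100,000 × g and 4 °C. If protein runs short, give these tubes priority.
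5. Put a matching set, including α, through your 16,000 × g spin.
6. Measure pellet (P) and supernatant (S). Present P/(P + S) with and without induction, plus the ratio of the two.

Expect some free holoenzyme in the ultracentrifuge pellets. Your uninduced tubes account for it, provided enough stays soluble for a rise to show. Should most of it come down in your rotor, examine the stock again and cut the spin time.

Even at high speed, β will probably respond more weakly than α. An effect confined to that speed points to small or low-density clusters, whereas an effect at both speeds indicates large ones. Word this cautiously, since you are not measuring size directly. These settings work, but they have not been shown to be the best possible.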